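Transfer-deficient mutants of ATG2A are used to ask whether cells need this protein to move lipids. Some also bridge membranes poorly, so their failure to replace the normal protein cannot be assigned to lipid movement alone.

Calcium chelators pose a similar problem in spore germination. They withdraw a signal, but probably also a cofactor needed in traces, and the resulting block flatters the signal. Either tool disables two functions while being named for one.

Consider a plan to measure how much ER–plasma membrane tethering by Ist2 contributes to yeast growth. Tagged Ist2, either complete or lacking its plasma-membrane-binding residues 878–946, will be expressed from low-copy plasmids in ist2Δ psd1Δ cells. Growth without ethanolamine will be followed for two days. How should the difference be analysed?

Subtracting one growth rate from the other measures everything that a deletion takes away. Tethering stands where transfer and signalling stood, and the unmeasured casualty may be Ist2 as a whole. The difference would then overestimate tethering's contribution.

Cut at residue 877, Ist2 can mislocalize and seemingly aggregate. Prenylation rescues it, implying that the long tail probably needs securing at both ends. Because results differ among laboratories, image both strains with an ER marker before analysing growth. If the truncation is repeatedly faint or forms stray spots, report tethering's contribution as unresolved. To test the native anchor, substitute a prenyl anchor. To ask whether its partner Osh6 works without tethering, pilot an untested graft of binding residues 704–761, with a spacer, onto another ER protein, verifying location and recruitment first.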